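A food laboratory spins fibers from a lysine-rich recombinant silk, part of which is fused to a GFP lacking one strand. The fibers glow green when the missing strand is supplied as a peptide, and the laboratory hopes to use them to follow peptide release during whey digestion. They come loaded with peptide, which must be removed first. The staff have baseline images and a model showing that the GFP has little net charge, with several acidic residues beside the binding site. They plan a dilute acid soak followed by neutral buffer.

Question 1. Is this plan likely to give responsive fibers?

Answer 1. The acidic residues beside the site face a positively charged silk, and this matters more than GFP's net charge. Dilute acid should expel the peptide, but on neutralization the empty pocket's negative rim may stick to the scaffold and block rebinding. This appears to happen in Ultrabithorax (Ubx) fibers, where the remedy is 1.0–1.25 M NaCl during both stripping and refolding. In Ubx, 0.5 M screens too weakly and 1.5 M leaves high background.

Question 2. What procedure should the laboratory start from?

Answer 2. It should borrow the Ubx recipe. Use fibers 10–20 µm across with 10% fusion protein, to limit trapped peptide and fluorescent oligomers. Give four 10-minute soaks, all containing 50 mM Tris and 50 mM NaH2PO4.

1. Strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
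2. Wash at pH 8.75 with NaCl deliberately lowered to 0.3 M.
3. Wash at pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole.
4. Repeat that wash with 20 mM imidazole.

Then incubate overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0.

Question 3. How can the staff tell whether this suits silk?

Answer 3. The mechanism is inferred and the amounts come from one scaffold, so they should try 0.5–1.5 M NaCl in 0.25 M steps, with and without fresh peptide, and choose the best ratio. They should normalize green signal to diameter and then to untreated fibers, adding Ubx's correction for blue dityrosine fluorescence only if their silk gives a dependable equivalent. Two dark groups call for more salt. Two bright groups call for less salt, thinner fibers or less fusion. Detection limits and repeated use need their own measurements.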